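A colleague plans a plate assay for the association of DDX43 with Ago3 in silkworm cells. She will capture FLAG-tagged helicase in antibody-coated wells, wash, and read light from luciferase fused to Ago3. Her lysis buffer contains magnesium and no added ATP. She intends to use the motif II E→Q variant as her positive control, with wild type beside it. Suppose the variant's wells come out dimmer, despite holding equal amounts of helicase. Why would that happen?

That outcome would match how these proteins behave in co-immunoprecipitation, which is what her wells perform. Without added ATP, DDX43 E→Q recovers less Ago3 than wild type. The reason for the loss has not been established. The mutant barely hydrolyzes ATP and clamps RNA when ATP is available, and the equivalent change traps Vasa with Siwi, but none of that makes it a trap for Ago3. It is the wrong positive control.

I recommend these revisions.

First, she should make wild-type DDX43 the reference bait. This matters more than any adjustment to the plate reader.

Second, she should lyse in 30 mM HEPES-KOH at pH 7.3, 150 mM potassium acetate, 1 mM EDTA, 5 mM dithiothreitol, 0.1% NP-40 and protease inhibitors, with neither magnesium nor ATP. Exchanging magnesium for EDTA increases recovery of this wild-type complex, a benefit known from one silkworm line. It might stall the helicase by preventing hydrolysis, or it might preserve an RNA bridging the proteins.

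Third, she should lyse two further shares of the same harvest, replacing EDTA with 5 mM magnesium acetate in one and with magnesium plus ATP or AMP-PNP in the other. Nucleotide can work in either direction. URH49, for example, needs it to recover ALYREF but sheds several other partners in ATP. Every buffer needs tag-only wells containing the Ago3 reporter.

Fourth, she should allow an hour of binding at 4°C and give each well three washes in its lysis buffer before adding luciferase reagent.

Finally, she should subtract the tag-only luminescence and divide by the amount of captured helicase. This identifies the most useful buffer, but reveals neither its mechanism nor whether the proteins touch directly.

She should then run the assay with wild-type bait in the buffer that scores highest.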